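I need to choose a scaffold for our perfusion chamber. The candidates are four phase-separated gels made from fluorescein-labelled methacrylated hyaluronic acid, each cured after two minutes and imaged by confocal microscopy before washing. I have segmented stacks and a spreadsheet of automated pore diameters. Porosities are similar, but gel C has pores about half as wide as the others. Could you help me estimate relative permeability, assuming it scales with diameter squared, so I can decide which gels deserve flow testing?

Verify gel C's diameter before rejecting it, because a twofold error there becomes fourfold in permeability. During coarsening, one formulation can trap beads of labelled matrix within its pores. Distance-based sizing takes each bead for a wall, and a small central one halves the largest sphere that fits, however accurate the mask.

1. Page through the raw stacks of all four gels, looking for bright bodies within pores. If there are none, skip the reassignment below.
2. Confirm that depth attenuation was corrected before segmentation. Preserve those masks for porosity.
3. Run 3D connected-component labelling on the matrix and select pieces with pore space on every side. Examine pieces cut by the stack boundary visually. Never fill slice by slice, as that removes struts.
4. Reassign the verified beads to pore space in working copies, logging the volume fraction changed.
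5. Calculate calibrated mean local thickness, a volume-weighted diameter, from the original and edited masks of every gel.
6. Draw wall-to-wall measurements manually, disregarding beads, in affected and unaffected stacks. The unaffected ones show the offset between techniques. There is little direct evidence for the mask edit, so this is your validation. Substitute flagged manual values wherever beads cannot be distinguished from walls.
7. Check that the pores fit within the imaged depth. Otherwise, reimage deeper or compare in-plane widths throughout.
8. Estimate relative permeability as k/k_ref = (D/D_ref)², where D is the checked diameter and one gel serves as the reference.

If C catches up, its apparent disadvantage in wall spacing came from inclusions, and it belongs in the flow tests. Image it after washing too. Beads that remain fixed can still obstruct flow, and the unedited mask describes the clearance around them. Treat the ranking as a screen, since permeability also depends on the connections between pores.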